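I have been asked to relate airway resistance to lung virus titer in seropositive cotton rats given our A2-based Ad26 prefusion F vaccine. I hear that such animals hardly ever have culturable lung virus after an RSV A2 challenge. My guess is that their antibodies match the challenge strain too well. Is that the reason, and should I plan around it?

The effect is real, so I must plan around it. Even ten times the usual A2 inoculum yields almost no seropositive, infected animals, and it tends to add alveolitis in controls too. RSV B Wash 18537 often breaks through when the vaccine dose barely produces seroconversion. Antigenic mismatch probably explains that, though B Wash might just grow better in lungs. The remedy works in either case. I will give 2×10⁵ particles intramuscularly once, measure antibodies at week 7, and challenge intranasally with 10⁵ pfu of B Wash. Expecting about half to be seropositive and culture-positive five days later, I will order twice the number I need.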